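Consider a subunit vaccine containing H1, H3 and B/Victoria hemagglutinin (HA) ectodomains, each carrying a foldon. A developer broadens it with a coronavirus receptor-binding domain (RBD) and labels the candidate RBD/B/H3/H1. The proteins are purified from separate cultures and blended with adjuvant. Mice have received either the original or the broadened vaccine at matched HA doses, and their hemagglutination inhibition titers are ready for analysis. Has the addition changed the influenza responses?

The standard comparison answers this question. Antigen order becomes a concern in a continuous fusion chain, where a domain preceding B HA can weaken responses to B and its neighbor despite intervening foldons. These proteins are made separately, so no antigen precedes B HA and nothing needs rearranging.

For each strain, subtract the original group's mean log2 titer from the broadened group's. Raise two to that difference to obtain the geometric mean titer ratio, and transform the confidence limits likewise. An interval wholly below one indicates a reduced response.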